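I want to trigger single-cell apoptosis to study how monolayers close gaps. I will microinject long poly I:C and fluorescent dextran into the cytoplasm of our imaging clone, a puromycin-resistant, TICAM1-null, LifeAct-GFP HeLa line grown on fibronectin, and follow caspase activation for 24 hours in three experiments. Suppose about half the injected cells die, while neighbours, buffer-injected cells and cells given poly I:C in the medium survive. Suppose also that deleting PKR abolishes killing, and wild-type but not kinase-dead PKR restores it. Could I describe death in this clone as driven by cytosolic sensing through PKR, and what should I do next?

Yes, those results would support that description. Injection damage could also kill isolated cells, but it should kill buffer-injected cells too, and would hardly disappear and return with PKR activity. Poly I:C leaking from the needle could reach endosomal TLR3, but your clone lacks TICAM1, the adaptor that receptor needs, and cells given poly I:C in the medium survive.

A PKR knockout might resist death because of an off-target edit or a clonal defect in apoptosis. Restoring killing with wild-type PKR makes either very unlikely, while the kinase-dead result, assuming that protein is expressed, points to catalytic activity. LifeAct-GFP, puromycin resistance and fibronectin are shared with the surviving controls, so they cannot explain the difference.

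The closest remaining alternative is that MDA5 or OAS and RNase L also detect the RNA and cooperate with PKR. Your experiments would not exclude that, but PKR itself binds long double-stranded RNA, and any other sensors would evidently be insufficient to kill without it. That would matter if you claimed PKR was the only sensor, which you do not. Nor is death in only half the cells troubling, since delivered dose and cell state probably vary. For gap closure it mainly affects yield, and the dextran and caspase signals already distinguish injected survivors, dying cells and untouched neighbours.

Run the three experiments as planned and, if they come out as you suppose, describe the death as apoptosis triggered by cytosolic poly I:C and driven by PKR kinase activity in this clone. Then move straight on to imaging gap closure around the dextran-positive cells that activate caspases.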